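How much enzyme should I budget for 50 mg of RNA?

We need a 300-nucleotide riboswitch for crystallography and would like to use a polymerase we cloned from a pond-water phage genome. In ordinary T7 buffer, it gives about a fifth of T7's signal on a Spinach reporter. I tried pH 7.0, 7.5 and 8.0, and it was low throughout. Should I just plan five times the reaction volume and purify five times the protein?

Try pH 6.5 before you budget. Some genome-mined phage polymerases have a narrow peak there, and standard buffer can understate their output around two- to sixfold. Your series does not exclude this, since an enzyme can still look poor at 7.0. The evidence comes from very few enzymes, but checking yours costs much less than an oversized preparation.

1. Check that your promoter matches a consensus of motifs upstream of several genes in that phage. Taking a fixed stretch before the capsid gene can cut off part of it.

2. Run your enzyme and T7 at 37 °C from pH 6 to 9 in half-unit steps. This is the step that matters most. Whole units can jump over the peak, and activity may collapse again by 6.0. Extend the series if an endpoint wins.

3. Use 40 mM MES for 6.0–6.5, HEPES for 7.0–8.0 and a suitable alkaline buffer above that. Acidified Tris will hold pH poorly. Measure pH at reaction temperature with NTPs and magnesium present, and compare two buffers at one pH to reveal buffer effects.

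4. Dilute the finished reactions into a shared neutral dye buffer, because Spinach brightness depends on pH. Subtract blanks, then divide your enzyme's best signal by T7's best.

5. At the winning pH, refine the promoter, temperature and magnesium.

6. Transcribe the actual riboswitch, purify and quantify it, and run a denaturing gel. Reporter signal can differ considerably from recovered mass and does not establish integrity. If double-stranded RNA matters to you, measure it too, with T7 at matched pH.

Now you can budget. Usable yield in mg/mL is total purified yield times the full-length fraction. Divide 50 mg by that figure for the reaction volume, multiply by your enzyme concentration for the protein requirement, and allow for later purification losses.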